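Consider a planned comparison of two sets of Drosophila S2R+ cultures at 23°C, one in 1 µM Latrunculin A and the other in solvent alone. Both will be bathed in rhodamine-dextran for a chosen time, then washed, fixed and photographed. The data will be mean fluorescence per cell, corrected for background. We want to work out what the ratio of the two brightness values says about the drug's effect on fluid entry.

Let fluid bring in tracer at rate J, and suppose for simplicity that a fraction k leaves per minute. Then dF/dt = J − kF, so F = (J/k)(1 − exp(−kt)).

At short times, F ≈ Jt, and the ratio compares entry. At long times, F approaches J/k, so halving both constants would leave brightness unchanged. Latrunculin does slow both entry and exit in these rapidly recycling cells.

Therefore, pair the usual pulse with a 1-minute one, although even that may include some exit. If the early deficit fades, take entry from the short pulse and measure efflux by chasing preloaded cells.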